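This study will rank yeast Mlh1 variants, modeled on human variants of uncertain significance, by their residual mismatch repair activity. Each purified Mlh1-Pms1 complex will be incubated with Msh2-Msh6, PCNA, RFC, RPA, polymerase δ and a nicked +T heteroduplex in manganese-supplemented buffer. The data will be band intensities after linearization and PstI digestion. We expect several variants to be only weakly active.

Fragments arise both from repair and from PstI nicking an unrepaired site's insertion-free strand opposite a nearby Mlh1-Pms1 incision. Each variant will therefore have its own polymerase-free blank, retaining Msh2-Msh6 and every other component.

Our endpoint will be percent cleaved, 100 × fragments / (fragments + full-length linear DNA), minus that blank's percentage. Both measurements will accompany this estimate.

We will not subtract reactions lacking Msh2-Msh6, which miss the incisions and can exaggerate background through increased strand displacement. Loss of repair with mispair-binding-defective Msh2-Msh6(F337A) will establish mispair dependence.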